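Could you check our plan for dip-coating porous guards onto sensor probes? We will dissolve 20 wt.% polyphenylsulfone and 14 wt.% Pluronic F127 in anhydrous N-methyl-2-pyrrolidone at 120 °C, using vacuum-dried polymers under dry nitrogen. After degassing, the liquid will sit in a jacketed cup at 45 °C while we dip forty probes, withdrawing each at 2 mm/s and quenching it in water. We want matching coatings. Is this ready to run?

Moisture is the first thing most people would query, but your dried ingredients and nitrogen cover that.

I would look at the jacket, because you are relying on warmth to keep a blend uniform throughout a long job. Heat drives certain polymer solutions apart, and the phases can then settle, so that what is drawn off changes with time. This blend does separate when warm. Your cup would hold a cloudy mixture, and late probes could receive a different composition from early ones, which you might blame on the dipping motor.

Adjusting the thermostat upwards or a little downwards won't rescue it, since the two-phase region runs from 20 °C to about 200 °C. After degassing, cool and gently remix the batch, then chill it sealed to about −16 °C. Overnight is a reasonable first try. Let it come back to 20–25 °C by itself, and confirm that it is transparent and free of lumps. That clarity lasts only because demixing is slow to restart, so leave the jacket off. Time the onset of haze in a trial aliquot, and fit your dipping within that interval.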